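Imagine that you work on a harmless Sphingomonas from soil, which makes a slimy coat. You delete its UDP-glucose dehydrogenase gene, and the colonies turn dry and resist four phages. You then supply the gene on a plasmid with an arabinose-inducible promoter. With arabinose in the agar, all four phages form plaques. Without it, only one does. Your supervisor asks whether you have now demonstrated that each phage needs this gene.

Most of us would first put the induced and uninduced plates side by side and say yes. But those plates differ in gene expression and in available sugar, and a sugar can reverse a metabolic mutant's phenotype by itself. The wild type won't warn you, because it is sensitive already.

You may object that arabinose has no route around this enzyme. Rescue can happen where the map shows none. You may offer to measure the slime, but plaques may need less receptor than your assay can detect. Our evidence here is qualitative and comes from a single strain background, so you have to ask your own organism.

First, prepare the wild type, the mutant with empty vector and the complemented mutant, each with and without arabinose. That empty vector must be in the mutant.

Second, spot a dilution series of every phage on all six lawns, since phages sharing a receptor can behave differently. Divide each titer by the wild-type titer on the same medium to get efficiency of plating.

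Third, and most important, look at the empty-vector mutant on arabinose before anything else. If it resists while the complemented strain is sensitive, credit the gene. If it is partly sensitive, credit only the further gain. If the two are equally sensitive, start again with the native promoter or a non-sugar inducer.

Fourth, return to the phage that infected without induction. The promoter probably leaks, and this supports complementation as long as the uninduced empty-vector mutant resists.

Finally, test the plain mutant with galactose and other sugars, including any glucose you use for repression. Rescue there tells you that the deletion's effect depends on the medium.

Until those plates are read, tell your supervisor that susceptibility returned in the induced, plasmid-carrying mutant, and that you have yet to rule out arabinose as the cause.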